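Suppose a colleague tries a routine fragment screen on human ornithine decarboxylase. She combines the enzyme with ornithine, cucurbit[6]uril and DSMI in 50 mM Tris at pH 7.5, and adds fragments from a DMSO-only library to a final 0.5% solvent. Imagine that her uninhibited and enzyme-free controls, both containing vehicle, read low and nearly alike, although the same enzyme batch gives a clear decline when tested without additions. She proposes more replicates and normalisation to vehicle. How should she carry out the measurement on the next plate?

Her controls are properly matched, but normalisation cannot repair this plate. The telling observation is that the enzyme-free wells are dim too. DMSO reduces the fluorescence of the cucurbit[6]uril-DSMI complex directly, while leaving free dye unaffected. About half the signal goes near 0.05%, and she is using ten times that. Little remains for putrescine to remove, so extra replicates would only measure a tiny gap more often.

The solvent probably competes for the host's cavity, although it might dim dye that is still bound. She need not settle this, because lowering DMSO at detection works in either case. The next plate should go as follows.

1. In a reaction plate without host or dye, combine 1 µL of fragment stock with 99 µL of enzyme at 178 ng/mL. Give the uninhibited and enzyme-free controls 1 µL of DMSO.
2. Incubate for 15 minutes at 37 °C.
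3. Begin the reaction by adding 100 µL of 200 µM ornithine, still at 37 °C.
4. Fill a second plate with 198 µL per well of 0.66 µM cucurbit[6]uril and 4 µM DSMI. Making this in 10 mM Tris widens the window, though weaker buffer alone would not have saved the first attempt.
5. Carry 2 µL of each reaction across at recorded times. This 100-fold dilution is the essential change, since it leaves 0.005% DMSO.
6. Keep the second plate dark for more than 10 minutes, then measure it.
7. From the two sets of controls, compute the Z-factor as one minus three times the sum of their standard deviations divided by the gap between their means.

The price is an additional transfer, more enzyme and substrate, and no continuous trace. Any follow-up IC50 values should be compared within this format, since they can shift between formats. She should set the first plate aside and resume screening when product is detectable and the Z-factor exceeds 0.5.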